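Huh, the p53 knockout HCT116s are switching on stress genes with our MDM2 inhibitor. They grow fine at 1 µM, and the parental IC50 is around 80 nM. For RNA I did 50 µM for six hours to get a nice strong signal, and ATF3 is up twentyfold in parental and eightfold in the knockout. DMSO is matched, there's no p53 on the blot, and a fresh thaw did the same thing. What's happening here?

Most likely, 50 µM is causing off-target stress. That's about 600 times your parental IC50 and 50 times the dose you know the knockout tolerates. ATF3 responds to p53 but also to many other insults, so the parental signal is probably a mixture of both. Your controls make solvent or a bad culture unlikely.

I'd repeat the six-hour treatment in both lines at 0, 0.03, 0.1, 0.3, 1, 10 and 50 µM. Measure CDKN1A and MDM2 for p53 activity, alongside ATF3, DDIT3 and TRIB3 for stress. Include 10 µM nutlin-3a, or 5 µM if you want a more conservative reference. You can run those primers on your existing cDNA today.

The pattern should separate the possibilities:

- If p53 targets rise only in parental cells at low doses, and stress genes appear in both lines at 10 to 50 µM, it's off-target activity, probably the integrated stress response. Lowering the dose is the fix.
- If the knockout responds only where the medium turns cloudy or shows crystals, suspect precipitation. Check the wells under the microscope and stay below that concentration.
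- If the knockout responds at 1 µM or less, consider a potent second target or, less likely, a p53-independent role of MDM2. An unrelated MDM2 inhibitor reproducing the effect at a low dose would favor MDM2, while an inactive enantiomer or analog doing so would indicate another target.

For the real RNA experiment, use the lowest dose that gives near-maximal CDKN1A induction while leaving the knockout flat, probably 0.3 to 1 µM. If the signal is weak, extend to 8 to 12 hours before raising the dose. Should you need to identify the stress, cotreatment with 200 nM ISRIB tests for the integrated stress response.

I wouldn't subtract the knockout signal to salvage the 50 µM data, since the two effects needn't be additive. None of this undermines the selectivity you saw in the growth assay.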